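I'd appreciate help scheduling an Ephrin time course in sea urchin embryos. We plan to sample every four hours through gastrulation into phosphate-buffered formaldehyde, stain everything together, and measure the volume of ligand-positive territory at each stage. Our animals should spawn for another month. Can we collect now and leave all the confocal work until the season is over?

That schedule commits every specimen to one preservation method before you know whether it keeps what you're measuring. Chemical processing can shrink or remove parts of soft tissue while the rest looks sound. In Technovit-embedded muscle, X-ray scattering can show a contracted filament lattice and, for reasons not understood, no collagen peaks, which is why pilot scans come first.

Your buffered formaldehyde will leave well-stained ectoderm but lose its cytonemes, the basal threads that carry most Ephrin signal up to 15 µm into the blastocoel. You would measure too small a territory, with no embryos left for a repeat.

Seawater formaldehyde and methanol have the same fault, so switch to PEM fixative, which preserves the threads, and book one confocal session this week. Begin with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Draw off the seawater, add at least 20 volumes, fix for 20 minutes and wash gently. Once phalloidin shows long basal projections in spare embryos, collect the series, fixing every time point identically.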